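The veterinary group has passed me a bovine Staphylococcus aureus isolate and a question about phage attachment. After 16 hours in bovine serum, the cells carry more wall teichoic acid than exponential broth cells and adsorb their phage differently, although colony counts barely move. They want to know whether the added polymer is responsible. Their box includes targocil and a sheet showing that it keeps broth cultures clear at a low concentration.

The flat colony counts are what catch my eye. If the cells aren't multiplying, growth inhibition can't tell me whether a drug is working, and the broth sheet describes different conditions. In human serum, targocil can leave D-alanylated teichoic acid elevated even at 128 µg/ml, whereas inhibitors of the first enzyme, TarO, can prevent the increase. That knowledge rests on one strain background, so this isolate in bovine serum needs its own check.

Using one serum batch, I'll set up untreated, targocil, tarocin A1 and tunicamycin cultures, plus a broth baseline. I'll start tarocin A1 at 64 µg/ml and the other drugs at 128 µg/ml, keep them present throughout, and plate to exclude killing. Extracts from equal cell numbers will go onto native polyacrylamide gels stained with alcian blue and into an enzymatic D-alanine assay.

For each readout, (inhibitor − broth)/(serum − broth) gives the share of the increase left. Unless it is near zero, I'll change the dose or drug before testing adsorption. I want both TarO inhibitors to agree, since tunicamycin can also affect peptidoglycan, which I'll measure too.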